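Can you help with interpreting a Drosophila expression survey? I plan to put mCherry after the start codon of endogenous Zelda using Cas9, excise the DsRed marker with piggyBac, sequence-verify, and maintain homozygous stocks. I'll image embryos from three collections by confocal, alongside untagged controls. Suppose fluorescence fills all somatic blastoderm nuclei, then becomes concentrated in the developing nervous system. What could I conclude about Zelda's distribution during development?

I'll start with the tag, since mCherry could interfere with Zelda as well as report on it. Zelda is needed maternally for genome activation and zygotically for later development. In a homozygous stock, both supplies are tagged, so a seriously impaired fusion would cause dead embryos or a stock that couldn't be kept. Maintaining it is therefore a demanding functional test. Subtle defects remain possible, but they are unlikely to invent a whole tissue pattern.

Next I think about the editing materials. Leftover DsRed would matter, because it overlaps with mCherry and the usual 3xP3 promoter is active in the nervous system, just where I'm seeing signal. Untagged controls wouldn't reveal that. However, the marker is excised and the locus verified, which also checks the reading frame at the piggyBac junction. A stray reinsertion should betray itself through fluorescent eyes, and free DsRed wouldn't be confined to nuclei. Yolk autofluorescence is covered by the untagged embryos.

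Then there is the fluorophore's own timing. mCherry takes tens of minutes or more to mature, which is slow beside the early nuclear cycles, so I'd underestimate newly made protein and could place its onset too late. That can't create the nuclear signal I do see. Lingering maternal protein also seems a poor explanation for the later pattern, since it would have to be retained selectively in neural tissue for hours. Maturation limits fine timing and comparisons of amount, while leaving this broad change intact.

I'd conclude that Zelda, expressed from its own locus, is present throughout the somatic blastoderm nuclei and later becomes enriched in the developing nervous system. That fits its general role in early genome activation and suggests a later neural role, although imaging alone doesn't establish that function. The conclusion covers isoforms sharing the tagged start codon, and dim tissues may still contain some Zelda.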